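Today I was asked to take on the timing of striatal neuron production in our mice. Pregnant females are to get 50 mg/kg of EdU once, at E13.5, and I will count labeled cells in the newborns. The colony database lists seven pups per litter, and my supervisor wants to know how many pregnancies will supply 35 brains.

That seven describes unexposed pregnancies. In rats, EdU toxicity can cut litter size after just one dose above roughly 25 mg/kg, while 10 to 25 mg/kg largely spares litters and marks neurons well. Those limits are not established for mice, but they give me reason to try less EdU before breeding more females. I will pilot 10 and 25 mg/kg alongside vehicle controls, counting live newborns and scoring lost litters as zero. Then I will choose the lowest dose that labels clearly and budget from its litter size, allowing for variation.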